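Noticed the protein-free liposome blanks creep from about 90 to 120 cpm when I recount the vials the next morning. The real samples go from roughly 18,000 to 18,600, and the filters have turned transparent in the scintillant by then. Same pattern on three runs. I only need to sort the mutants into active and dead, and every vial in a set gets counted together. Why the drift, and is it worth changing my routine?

Keep your routine. A 3% rise can't blur active and dead when the samples are at least 150 times the blank. Two ordinary things explain the drift:

1. As the filters clear, trapped label moves into the scintillant and less signal is absorbed, so counting efficiency rises. That also applies to residual label on the blanks.
2. Low counts are noisy. A one-minute count of 100 carries about ±10, which can exaggerate the blanks' rise, although the repeated pattern suggests some of it is real.

Carry on counting each set together with its own blanks and wild type, and express the mutants as a percentage of wild type after subtraction. If you later want kinetics, or a mutant sits near background, leave the vials overnight and count for five minutes.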